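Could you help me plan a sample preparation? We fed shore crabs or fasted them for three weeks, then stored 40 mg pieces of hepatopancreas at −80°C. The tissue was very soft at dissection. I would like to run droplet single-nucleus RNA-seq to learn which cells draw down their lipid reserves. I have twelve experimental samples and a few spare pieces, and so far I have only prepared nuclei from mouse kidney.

Use your spares to try a preparation with no detergent at all. Frozen shrimp hepatopancreas sheds its nuclei simply by thawing in buffer, and the customary 0.03% Tween-20 can then damage them beyond use. Do not count on RNase or protease inhibitors to stop that. Your tissue sounds similarly fragile, although the support is qualitative and from shrimp, so run your usual buffer alongside.

1. Prepare a stock containing 146 mM NaCl, 10 mM Tris-HCl (pH 7.5), 1 mM CaCl₂ and 21 mM MgCl₂.
2. Make mincing buffer from 2 mL of stock, 1.86 mL of nuclease-free water and 20 µL of 2% BSA. Make wash from equal parts stock and water, with RNase inhibitor at 40 U/mL.
3. Carry a piece to the bench on dry ice and put it, still frozen, into a well holding 1 mL of mincing buffer on ice.
4. Cut it finely with spring scissors for just one minute.
5. Pipette for 30 seconds with a P1000 and for 30 more with a P200. Do not wait for lysis.
6. Pass it through a 40 µm strainer followed by a 20 µm strainer, so that debris cannot clog the chip.
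7. Rinse the well and both strainers with 1 mL of mincing buffer, and add 3 mL of wash.
8. Spin for five minutes at 500 g and 4°C.
9. Resuspend in 20 µL of wash per milligram of tissue, which is 800 µL for your pieces.

Then stain a little and look. You want free, smooth-edged nuclei against a fairly clean background. If they are torn or blebbed, ease off. If they are scarce, you may have destroyed them, so work the tissue harder only when you can see nuclei stuck in cells or clumps. The times and salts are starting values, and if nuclei swell, you should compare these buffers with versions at full stock strength.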